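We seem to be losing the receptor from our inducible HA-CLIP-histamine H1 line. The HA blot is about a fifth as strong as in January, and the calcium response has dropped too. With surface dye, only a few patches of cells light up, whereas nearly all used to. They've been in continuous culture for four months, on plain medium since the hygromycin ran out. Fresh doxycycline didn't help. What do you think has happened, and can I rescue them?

Most likely, cells that have silenced or lost the construct have taken over during prolonged culture without selection. The bright patches are probably descendants of cells that still express it, so rescue is realistic.

1. Thaw a vial from January or earlier if you have one, as this is the quickest fix. Restore hygromycin after a day or two, along with selection for the Tet regulator (blasticidin in T-REx lines).
2. Otherwise, freeze some current cells and reselect the rest for about two weeks at your original hygromycin dose, typically 100 to 200 micrograms per mL for HEK293. Heavy death followed by bright colonies means it is working. If cells survive but stay dark on induction, they have kept resistance while shutting down the receptor.
3. In that case, induce overnight, label with surface CLIP dye and sort the positive cells. Without a sorter, use limiting dilution and screen a couple of dozen clones.
4. If expression fades again, remake the line.

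Before resuming experiments, test for mycoplasma and check staining and the histamine calcium response with and without doxycycline. Then bank plenty of vials, maintain selection without doxycycline and thaw afresh every two months or so. Treat recent potency and maximum response values cautiously, since both depend on receptor expression.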